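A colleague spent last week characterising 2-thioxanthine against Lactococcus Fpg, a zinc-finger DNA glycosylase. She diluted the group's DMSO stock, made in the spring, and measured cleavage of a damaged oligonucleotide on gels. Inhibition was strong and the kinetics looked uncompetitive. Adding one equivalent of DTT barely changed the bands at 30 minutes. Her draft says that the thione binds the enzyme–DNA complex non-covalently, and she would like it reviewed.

Adding DTT and looking for rescue is the customary test for oxidation, but it can give a false negative. Equimolar thiol may only halve the rate of zinc-finger damage, which a late endpoint hides. Irreversible inhibition can also look uncompetitive.

The draft may even name the wrong inhibitor. In DMSO, 2-thioxanthine can form a disulfide that oxidises zinc-bound cysteines, while the pure thione is inactive at 400 µM. She should examine the spring stock by LC-MS and assay it beside fresh, DMSO-free compound.

Next, she should follow zinc release at 500 nm for an hour, using 5 µM enzyme and 100 µM of the indicator PAR in EDTA-free buffer, with zinc standards and solvent-only and enzyme-free controls. Fitting A(1 − exp(−kt)) lets her compare the rate k without reductant, with equimolar DTT and with fivefold excess TCEP over compound.

Release approaching one zinc per enzyme, tracking activity loss and blocked by TCEP, would support oxidation. Non-reducing protein mass spectrometry should confirm it. Her non-covalent claim requires unchanged protein mass and recovery of activity on dilution.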